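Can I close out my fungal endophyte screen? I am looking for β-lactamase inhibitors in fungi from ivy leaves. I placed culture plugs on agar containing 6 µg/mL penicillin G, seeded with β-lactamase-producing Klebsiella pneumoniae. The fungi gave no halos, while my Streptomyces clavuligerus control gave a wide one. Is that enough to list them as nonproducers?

**Best answer:** Not yet. Your dose suits abundant clavulanic acid, so that control halo cannot show whether weak inhibition is detectable. Partly inhibited enzyme probably still destroys so little penicillin.

Retest every fungus on matched plates with 0, 6 and 60 µg/mL, checking that the lawn stays confluent and sterile plugs leave it intact. A halo only at 60 suggests a weak or scarce inhibitor, whereas one without penicillin means an antibiotic. Support for 60 comes from limited Streptomyces work, so include a known weak producer if possible, and report remaining blanks as "not detected."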